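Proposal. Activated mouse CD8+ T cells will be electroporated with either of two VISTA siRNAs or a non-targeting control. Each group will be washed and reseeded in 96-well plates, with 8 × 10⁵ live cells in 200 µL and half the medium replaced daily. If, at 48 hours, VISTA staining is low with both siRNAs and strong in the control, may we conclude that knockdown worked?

Review. Electroporation stress is the obvious objection, but the control receives the same pulse.

I also examined the replating, because handling that removes a protein can imitate deliberate silencing. For VISTA on these cells, that happens within a day at densities below about 3 × 10⁶/mL. Even controls then turn negative, as though activation had shut expression down.

Your wells, however, work out to 4 × 10⁶/mL in every group, and feeding leaves the volume unchanged. Dense cultures in this format retain VISTA for at least 72 hours, which covers your endpoint. The result you describe would support successful knockdown, and I recommend running the experiment as written.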